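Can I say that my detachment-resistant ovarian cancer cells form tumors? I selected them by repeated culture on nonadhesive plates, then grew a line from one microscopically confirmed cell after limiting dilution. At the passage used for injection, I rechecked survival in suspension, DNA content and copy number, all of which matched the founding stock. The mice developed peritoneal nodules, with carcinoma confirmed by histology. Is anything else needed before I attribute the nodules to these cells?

You can make that attribution. It would be doubtful if you had injected the pooled survivors of selection, because such pools can retain parental-like cells that go on to produce most of the lesions. You would then need to compare each population's share before injection and in the nodules. However, your line descends from a single cell and was checked at the injected passage, so there is no leftover parental population to take over. Report tumor incidence, burden and histology as usual, and state that the finding applies to this clone.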